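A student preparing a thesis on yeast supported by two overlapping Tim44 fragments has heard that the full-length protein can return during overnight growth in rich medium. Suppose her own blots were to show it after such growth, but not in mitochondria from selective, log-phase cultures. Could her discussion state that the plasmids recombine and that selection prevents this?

A full-length band reveals intact protein without revealing its origin. Recombination through the overlap is one possibility, and overgrowth by contaminants or cells retaining the original wild-type plasmid is another. Selection probably explains the contrast, but richness, growth phase and sampling may also matter. To test its role, divide several verified colonies between synthetic glucose media with and without selection, then blot after one night and a few passages. Meanwhile, she should report the conditions, present recombination as a hypothesis, keep both selections throughout and blot each preparation beside a full-length control.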